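Read hastily, a normal PCR ratio between two papillomavirus regions says that the virus hasn't integrated into human DNA. But a short target loses signal only when a break or deletion interrupts it. Disruptions elsewhere pass unnoticed, and integration is undercounted.

I also read about counting mouse astrocytes with the marker S100B. It works well at the midline of the corpus callosum, yet many astrocytes toward the sides lack it and drop out of the count. Each test covers less than the category it is used to measure.

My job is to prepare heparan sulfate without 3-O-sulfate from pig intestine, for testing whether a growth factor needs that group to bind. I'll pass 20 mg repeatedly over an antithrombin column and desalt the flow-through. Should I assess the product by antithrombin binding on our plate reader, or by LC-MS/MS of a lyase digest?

With the plate assay, I'd be judging a varied population by one local feature, so anything without that feature would register as nothing. Antithrombin is my short PCR target, and the 3-O-sulfated motifs it doesn't bind are my unstained astrocytes. Worse, the column shares that preference. I suspect the flow-through would pass while still carrying 3-O-sulfate, making continued growth factor binding look independent of it.

Background antithrombin binding doesn't establish absence, even in HS3ST1 knockout cells with no other detectable isoform. I'll choose LC-MS/MS, digesting input and flow-through with heparin lyases I and II and using carbon-13 standards for several motifs. I must include tetrasaccharides, since many 3-O-sulfated sites survive digestion in them. If any remain, I'll label the material "depleted of antithrombin-binding chains" and claim no more.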